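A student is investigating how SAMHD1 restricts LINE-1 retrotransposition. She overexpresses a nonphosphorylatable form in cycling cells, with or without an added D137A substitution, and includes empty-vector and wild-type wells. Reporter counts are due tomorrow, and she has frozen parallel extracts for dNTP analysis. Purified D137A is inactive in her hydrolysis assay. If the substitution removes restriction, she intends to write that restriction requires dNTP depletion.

**1. Would losing restriction justify her sentence?**

No. She would be assuming that depletion had also disappeared. D137A is an allosteric mutant with an intact catalytic site, and when overexpressed it can bring pools partway down toward wild-type levels. Restriction could therefore vanish while hydrolysis continues.

**2. How can she find out whether depletion remains?**

She should analyze her extracts, then repeat the experiment with the catalytic mutant D207N as the null, matching background and expression. For each dNTP, she calculates R = (empty vector − mutant) / (empty vector − wild type), with uncertainty from independent transfections. D207N should lie near zero, while one represents wild-type depletion. She should also compare the double mutant directly with its nonphosphorylatable parent. Findings differ among laboratories, so her own measurements must decide.

**3. What could she write if R is intermediate and restriction is gone?**

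She could report that the substitution removes restriction while preserving some depletion. Restriction might need deeper depletion or another function that D137A disrupts. Her experiment would not distinguish these possibilities.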